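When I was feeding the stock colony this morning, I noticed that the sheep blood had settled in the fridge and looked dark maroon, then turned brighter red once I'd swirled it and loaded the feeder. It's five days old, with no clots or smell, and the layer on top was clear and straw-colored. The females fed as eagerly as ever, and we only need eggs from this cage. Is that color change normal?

Yes, that's normal. Red cells settle in the fridge and look maroon because they're tightly packed and relatively low in oxygen. Swirling resuspends them and mixes in air, which oxygenates the hemoglobin and brightens it. The clear, straw-colored layer is a good sign that there's little hemolysis, and five days is well within the usual working life for colony feeding.

Carry on and collect eggs as usual. Keep the bottle at 4°C, invert it gently before use and warm only what you need. Replace it at its expiry date, or sooner if it smells off, stays brown after mixing or has a distinctly red or cloudy top layer after settling.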